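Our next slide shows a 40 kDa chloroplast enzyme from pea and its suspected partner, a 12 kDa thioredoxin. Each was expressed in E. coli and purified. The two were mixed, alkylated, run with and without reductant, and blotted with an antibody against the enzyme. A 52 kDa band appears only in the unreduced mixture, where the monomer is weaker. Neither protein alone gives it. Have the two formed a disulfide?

A hasty verdict of "Rubisco background" would throw away a good result. That suspicion belongs to total leaf extracts, where the abundant Rubisco large subunit runs near 50 kDa and can attract more nonspecific antibody signal when reductant is omitted. But look at where these proteins came from. Both were purified from E. coli, so there is no Rubisco in the tube. Read the blot as usual, then. The band needs both proteins, grows at the monomer's expense and disappears on reduction, which supports a disulfide-linked pair. Go on to map the cysteines.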